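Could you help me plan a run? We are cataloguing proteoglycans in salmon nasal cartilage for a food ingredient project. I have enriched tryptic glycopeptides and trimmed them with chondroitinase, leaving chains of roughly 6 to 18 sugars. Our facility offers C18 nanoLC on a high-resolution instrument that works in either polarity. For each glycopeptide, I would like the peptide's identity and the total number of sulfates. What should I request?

These spectra arise in two stages. Nanospray first produces ions, which are weighed intact in MS1, and collisions (HCD) then break them apart. Sulfate falls off extensively in the second stage, but loss appears limited in a gentle source. Request one positive-only run and count sulfates from the precursor. Negative mode sequences peptides poorly, and switching takes time from weak signals.

1. Use 0.2% formic acid solvents and about 1.8 kV. Acquire MS1 at 120,000 resolution over m/z 600–2000.

2. Select charges 2+ to 7+ in a three-second cycle. Record HCD at 30% and 40% energy and 30,000 resolution, from m/z 100.

3. Search salmon proteins, allowing semitryptic peptides, for serine additions of 993.2809 + 379.1115k + 79.9568s. Here k counts disaccharides beyond the unsaturated hexasaccharide, and s counts sulfates, from zero to k + 3. Treat the whole glycan as a neutral loss, with tolerances of 5 ppm for precursors and 20 ppm for fragments. Follow disaccharide and sulfate increments manually for longer chains.

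4. Require three or more b/y ions, the bare peptide or a linker ladder, and m/z 362.11. An additional ion at 380.12 supports eight or more sugars.

5. Subtract other modifications and adducts from the neutral monoisotopic precursor mass M. Calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568, accepting an integer composition within 10 ppm. Never count from fragments, which may have lost every sulfate.

6. Exclude phosphate. Phosphoxylose adds 212.0086 Da to the bare peptide, whereas sulfated xylose adds 211.9991 Da.

7. Overlay precursor chromatograms 79.9568 Da apart. Separated peaks support real glycoforms, while exact tracking may indicate source loss. If loss looks substantial, soften the source and treat your counts as minimums.

That last check matters because the evidence comes from one setup, without a direct polarity comparison. Locating the sulfates would probably require negative-mode fragmentation.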